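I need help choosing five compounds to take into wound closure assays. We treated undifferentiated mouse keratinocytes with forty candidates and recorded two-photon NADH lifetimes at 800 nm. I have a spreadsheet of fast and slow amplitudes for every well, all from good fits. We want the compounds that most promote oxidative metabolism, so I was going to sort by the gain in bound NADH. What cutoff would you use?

Those amplitudes arise when software divides all the blue light between two decays, whatever emitted it. Keratin, abundant even before differentiation, overlaps mitochondria and enters the slow component at about 1.5 ns. Your ranking could therefore reward compounds that increase keratin.

Postpone the cutoff and reimage at 720–750 nm, because contamination worsens quickly from roughly 780 nm. Confirm the setting by sweeping 725–810 nm alongside keratin-free cells, staying below any keratinocyte-specific lifetime increase. Then rerank, immunoblot the leaders for keratin, and ideally retest them with keratin 14 and non-targeting siRNAs.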